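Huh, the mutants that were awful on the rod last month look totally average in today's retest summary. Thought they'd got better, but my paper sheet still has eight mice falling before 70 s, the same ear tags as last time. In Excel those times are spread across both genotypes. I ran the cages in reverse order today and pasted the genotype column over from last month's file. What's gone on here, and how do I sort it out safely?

Almost certainly the genotype labels are attached to the wrong mice. Today's times went in with the cages reversed, while the pasted column was still in last month's order. That scatters the poor performers across both groups and pulls the averages together. The same eight tags falling early says those mice haven't recovered.

To confirm it, look up those eight tags in your original genotyping records and compare them with the labels in today's spreadsheet. Then repair it this way:

- Save an untouched copy of both files and photograph the paper sheet before editing anything.
- Make a separate key with one row per ear tag and its genotype, taken from the genotyping records.
- Check every tag and time in today's file against the paper. If you pasted the tags over too, or never entered them, retype both from the sheet.
- Replace the pasted genotypes with a lookup. With tags in column A and a sheet called Key, use =VLOOKUP(A2,Key!A:B,2,FALSE). The FALSE forces an exact match, and #N/A usually means a typo or a number stored as text.
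- Check for duplicate tags, confirm the number of mice per genotype, and rebuild the summary. Pivot tables need refreshing, and averages over fixed row ranges need redoing.

Don't just flip the column upside down, because reversing the cages doesn't necessarily reverse the mice within each cage.

If the labels turn out to be correct, check which cells the summary formulas use, then check last month's file against the same key. Regenotyping is only needed if the original records conflict.

Tell anyone who has today's summary that a correction is coming. From now on, enter only tags and times and let the lookup supply genotype afterwards, which also helps keep you blind during testing.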